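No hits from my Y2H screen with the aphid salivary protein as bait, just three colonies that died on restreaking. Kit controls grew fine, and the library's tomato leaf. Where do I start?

Start with the bait, and check whether it still has its signal peptide. That hydrophobic stretch can stop the fusion working in the nucleus, so reclone without it or any transmembrane segment. Confirm the frame and blot the yeast for the fusion, since kit controls say nothing about your bait.

Next, check your dilution plates. You want at least a million diploids or transformants, and mating efficiency above about 2%. If you fell short, retitre the library and compare bait growth with empty vector to spot toxicity.

Then retest autoactivation and rescreen on gentler selection, using histidine dropout with minimal 3-AT. Treat those three colonies as background. If it's still empty, move the binding domain to the other end, or try immunoprecipitation and mass spectrometry from leaves.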